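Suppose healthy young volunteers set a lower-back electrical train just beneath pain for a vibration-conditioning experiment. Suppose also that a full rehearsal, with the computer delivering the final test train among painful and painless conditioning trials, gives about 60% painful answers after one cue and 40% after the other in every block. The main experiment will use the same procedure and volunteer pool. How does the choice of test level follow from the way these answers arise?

The rehearsal rates come from real test conditions, and they average one half in every block.

To see why that decides the matter, write the sensation on a test trial as S = c + d + q + e. Here c is the level the final train would have during self-adjustment, d is any shared shift at test, q is the cue's contribution, and e is trial-to-trial variation. A volunteer answers "painful" when S exceeds threshold.

Self-adjustment informs us only about c. Relying on it alone is what goes wrong in this kind of experiment, where trains set just below threshold ordinarily draw about three quarters painful reports. The shift d might reflect lost control or the test context.

Rehearsal answers, however, already include d, whatever its source. The relevant average is (0.60 + 0.40) / 2 = 0.50, and it holds across blocks. Weakening the train would move it away from the goal.

Keep the self-set stimulus, give it identically after both cues, and collect the main data, measuring conditioning as each volunteer's difference between cues.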